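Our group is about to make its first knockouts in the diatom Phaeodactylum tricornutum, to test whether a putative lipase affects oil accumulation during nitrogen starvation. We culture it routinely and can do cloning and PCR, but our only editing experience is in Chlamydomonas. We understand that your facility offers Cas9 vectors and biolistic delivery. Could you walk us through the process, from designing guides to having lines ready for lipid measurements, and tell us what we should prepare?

I would use two guides to delete part of the catalytic domain, then subclone and compare three independent biallelic knockouts. Allow three to four months.

First, sequence the locus in your own strain. Unlike Chlamydomonas, Phaeodactylum is diploid, and polymorphisms can protect one allele from cutting. Use CRISPOR to choose two guide pairs matching both alleles, upstream of or flanking the predicted catalytic serine.

You should prepare:

- Sequence-verified Cas9 and guide plasmids at about 1 µg/µl, plus a control without guides.
- Half-strength seawater f/2 agar, with and without antibiotic. Zeocin at 50 to 100 µg/ml is usual, but confirm the vector's marker and run a kill curve.
- Tested primers spanning the deletion, ideally including a polymorphism that distinguishes the alleles.

For bombardment, spread about 50 million exponentially growing cells per plate a day ahead, with three to five plates per construct. Typical settings are 1,550 psi and a distance of 6 to 7 cm. Allow one to two days of recovery, then select for three to four weeks at about 20°C.

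Screen 24 to 48 colonies by PCR. Primary colonies are often mosaic, so restreak positives and sequence individual subclones. Account for both alleles, since an apparent homozygote can hide a large deletion. If yields are poor or you want to remove Cas9 afterwards, conjugation from E. coli delivers an episome that can be lost without selection. Cryopreserve confirmed lines promptly.

Editing can also cause long tracts of loss of heterozygosity that locus PCR misses, so even independent knockouts could share an oil phenotype unrelated to the lipase. Sequence the genomes of the parent, knockouts and Cas9 control, ideally with a single-allele edit too. Look for runs of parental heterozygous sites turning homozygous, and check depth for copy number changes. Prefer unaffected lines, or compare each affected one with its own lipase add-back.

For lipids, grow knockouts, wild type and the Cas9 control in triplicate without antibiotic. Wash exponential cells twice in nitrogen-free artificial seawater medium, match densities, and sample on days 0, 2, 4 and 7. Screen with Nile Red, then quantify triacylglycerol per cell by TLC with GC, or by LC-MS. Also sample one and two days after restoring nitrate, because a lipase phenotype may show best during oil breakdown.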